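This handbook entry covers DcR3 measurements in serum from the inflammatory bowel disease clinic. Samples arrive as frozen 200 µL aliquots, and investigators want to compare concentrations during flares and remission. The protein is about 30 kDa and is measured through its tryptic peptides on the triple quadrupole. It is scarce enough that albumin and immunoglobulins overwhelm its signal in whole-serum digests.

Small proteins can remain soluble at acetonitrile concentrations that precipitate albumin, but added salt closes this window.

1. Dilute 50 µL serum with 50 µL pure water, because buffer can send DcR3 into the pellet.
2. Add 150 µL acetonitrile to reach 60%, because 50% leaves more albumin. Omit urea, as the solvent already partly unfolds proteins.
3. Bath-sonicate at 20 °C, then centrifuge at 12,000 × g, for 10 minutes each. Vacuum-dry the supernatant.
4. Immunoblot both fractions during setup, because serum's own salt can shift the window.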